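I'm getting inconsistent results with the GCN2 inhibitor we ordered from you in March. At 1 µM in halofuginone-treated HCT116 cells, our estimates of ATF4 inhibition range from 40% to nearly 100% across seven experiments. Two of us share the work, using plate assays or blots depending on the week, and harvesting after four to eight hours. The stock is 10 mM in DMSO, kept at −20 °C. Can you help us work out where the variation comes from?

The likeliest source is the mix of readouts and harvest times. ATF4 changes considerably between four and eight hours, and blots and plate assays differ in background and linear range. First, sort your seven results by assay, time, operator and date to see which tracks the inhibition.

1. If it follows assay or time, fix the harvest at four hours and use one readout. Subtract the unstressed baseline and calculate inhibition against halofuginone alone from the same run. A faint blot band can easily read as complete inhibition. If your plate assay is an ATF4 5′UTR-luciferase reporter, check its fold induction too. Under cysteine/methionine starvation, a weakly induced reporter can look fully inhibited while some endogenous ATF4 remains. That isn't established for halofuginone, so check with the matched wells below, and base claims about ATF4 protein on the blot.
2. If it follows operator or induction strength, standardise confluence (about 60 to 70%), fresh medium and a one-hour inhibitor pretreatment. Keep the halofuginone dose, medium and serum lot constant, because proline competes with halofuginone.
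3. If inhibition declines with date, suspect the stock. Repeatedly opened DMSO absorbs water, which can precipitate compound. Warm it, check for crystals, and compare it with a fresh solution, then store single-use aliquots.

Next, both run the same cell batch side by side with a threefold dilution series from 10 nM to 10 µM, reading matched wells by both methods at the same time point. If 1 µM lies on the steep part of the curve, small differences will be magnified, so move to the lowest dose on the plateau.

If fresh and old stocks differ, or the variation persists, send us the lot number and raw data so we can investigate.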